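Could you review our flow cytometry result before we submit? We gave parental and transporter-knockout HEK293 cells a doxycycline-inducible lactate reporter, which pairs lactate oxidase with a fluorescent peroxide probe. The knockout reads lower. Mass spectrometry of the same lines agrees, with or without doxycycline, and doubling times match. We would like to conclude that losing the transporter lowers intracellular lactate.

Submitting now could credit the knockout with a decrease when, by itself, it causes an increase or no change. Every line you measured encodes an enzyme that destroys lactate. Withholding doxycycline may leave some expression, and the two genotypes may compensate differently while dividing normally. Mass spectrometry confirms only what those engineered cells contain.

1. Add parental and knockout lines with empty vector or no construct. This is the decisive comparison.
2. Culture independent replicates beside the induced and uninduced reporter lines, matching medium and harvest time.
3. Quantify lactate by mass spectrometry, normalize to protein, and calculate R = knockout / parental for each condition.
4. Estimate log(R with reporter) − log(R without reporter) and its confidence interval. A clear departure from zero means the effect depends on the construct.
5. Blot uninduced cells for the oxidase, remembering that a blank lane cannot exclude trace enzyme.

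Base the paper's claim on the lines lacking the reporter. The evidence for reversal is limited and comes from bacterial heme sensing, so your system needs this direct test.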